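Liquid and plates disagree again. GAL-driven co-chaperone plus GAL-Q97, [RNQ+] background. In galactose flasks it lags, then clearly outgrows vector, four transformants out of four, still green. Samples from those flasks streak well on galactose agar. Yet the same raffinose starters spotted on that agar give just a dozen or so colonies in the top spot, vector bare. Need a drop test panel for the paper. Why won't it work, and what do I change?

Add an overnight galactose preculture. Q97 aggregates within hours, so a co-induced suppressor may save only a few cells, which appear as a dozen colonies on agar but take over a flask after a lag. That also explains why flask samples streak well. With vector bare and all four transformants agreeing, those colonies support suppression.

Grow fresh transformants from one [RNQ+] stock in raffinose and shift part of each into selective 2% galactose overnight, including Q25, vector and ideally Hsp104 controls. Spot fivefold dilutions of both sets from an OD600 of 1 onto galactose and glucose, and image on days two to five. Adjust the preinduction time if needed until Hsp104 grows evenly while vector stays inhibited. Preinduced vector may look thinner on glucose because Q97 kills cells. Avoid your old flasks, since prolonged culture favours unrelated escapers.

My bet is that the co-chaperone gradually cures [RNQ+], making Q97 harmless. Cured cells would still be green, but with diffuse Q97 instead of foci. Take several flask isolates and plate survivors, pass them through glucose, and respot from raffinose with and without the co-chaperone plasmid. Check Rnq1 by sedimentation, using the parent and a guanidine-cured derivative as controls. Resistance without the plasmid, together with soluble Rnq1, means curing. If resistance persists with aggregated Rnq1, suspect a changed prion variant, a host mutation or a shortened repeat, and check Q97 size by western.

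If the prion remains and resistance needs the plasmid, you may have direct protection that requires a head start or high copy number. If spots stay patchy, express the co-chaperone from GPD, or from CUP1 induced four to six hours before plating, and spot onto 2% raffinose with 0.1%, 0.5% and 2% galactose. Recheck the prion in the cultures you spot, because early expression could cure it.

For the paper, show both drop tests alongside survivor frequencies and the Rnq1 result, and state the preinduction in the legend. If it is curing, call it suppression through prion loss. Add a time course against vector with the co-chaperone induced in cells lacking Q97, which tests whether it drives the loss without any selection from toxicity.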